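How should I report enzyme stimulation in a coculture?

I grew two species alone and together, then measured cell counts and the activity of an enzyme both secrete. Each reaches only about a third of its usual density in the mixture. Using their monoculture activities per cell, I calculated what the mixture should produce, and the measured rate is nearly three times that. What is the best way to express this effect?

Your threefold excess mirrors your threefold drop in counts, so the mixture roughly equals the two monocultures added together. That is just what unchanged secretion behavior would give if both species remained dense enough for their activity to plateau. Your calculation assumes proportionality and may have created the stimulation.

To find out, first confirm that rates add in blended monoculture supernatants, allowing for dilution. Then grow each species alone to several final densities covering both of its counts, with harvest time and starting substrate fixed. Fit activity against density n as V = un/(K + n), with plateau u and half-saturation density K. Try a proportional fit too, because saturation is not guaranteed.

Add the fitted values at coculture densities to obtain P, and at monoculture densities to obtain S. Keep the plain sum of measured monocultures as a benchmark that S should match. Report P − S as the effect of population change and observed activity minus P as apparent secretion change, with propagated errors. If the latter is indistinguishable from zero, you have no evidence of stimulation.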